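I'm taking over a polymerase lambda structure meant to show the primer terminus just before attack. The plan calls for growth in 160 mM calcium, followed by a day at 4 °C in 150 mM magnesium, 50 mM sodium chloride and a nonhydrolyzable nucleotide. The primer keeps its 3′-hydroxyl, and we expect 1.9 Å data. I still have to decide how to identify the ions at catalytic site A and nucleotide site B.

With an intact hydroxyl, the natural fear is that the primer will react during so long a soak, but the analogue prevents that.

What needs more thought is that the crystal has a history. A bound species can survive a change of solution, even where the site next door takes up the newcomer. If my shortlist comes from the final recipe alone, refinement will give me the best fit among possibly wrong answers.

That shortlist would be magnesium and sodium. On seeing 2.4 Å bonds I would pick sodium, although calcium from the growth drop gives the same distance. I would then explain the primer's position using an ion that might hardly be there.

For reasons nobody has established, A in these crystals can still be about three-quarters calcium after a day, when B is all magnesium. Showing that a reactive nucleotide gets incorporated wouldn't help, since calcium can dominate then too.

So I'll start A as a 0.7 to 0.3 mixture of calcium and magnesium, with loose distance restraints, total occupancy no higher than one, and B-factors close to the coordinating atoms. B gets its own refinement. I'll try several starting ratios, and compare against sodium alone, which should leave about six electrons unexplained if the mixture is right. That would appear as positive density or an oddly low B-factor. Finally, I'll calculate an anomalous map, counting a blank at A against calcium only if I can see phosphorus or sulfur.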